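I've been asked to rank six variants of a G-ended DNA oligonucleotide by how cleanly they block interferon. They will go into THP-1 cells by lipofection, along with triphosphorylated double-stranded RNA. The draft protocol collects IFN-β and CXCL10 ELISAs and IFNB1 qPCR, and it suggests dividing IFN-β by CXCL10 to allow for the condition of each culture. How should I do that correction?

These ELISAs can diverge because translation shuts down and silences interferon while CXCL10 escapes, for reasons unknown. Dividing by CXCL10 could therefore put my most toxic variant first.

I need real viability data, so every variant gets MTT at 20 hours. Any that lowers IFN-β but spares its mRNA also gets a 10-minute, 1 µg/ml puromycin pulse at 6 hours, blotted against total protein. My controls will be untreated cells, RNA with a T-ended oligonucleotide, and cycloheximide. I'll abandon the ratio and rank only variants that preserve viability and translation.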